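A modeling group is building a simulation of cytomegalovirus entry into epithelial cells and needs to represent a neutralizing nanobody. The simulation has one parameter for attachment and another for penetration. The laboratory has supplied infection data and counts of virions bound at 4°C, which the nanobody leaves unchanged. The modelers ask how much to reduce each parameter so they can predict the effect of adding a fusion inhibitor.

Estimate both parameters from cells exposed to virus at 37°C, and do not fix the attachment effect at zero from the cold counts.

Suppose N particles reach a cell. A fraction t tethers, a fraction s of those becomes stably held, and a fraction f of those penetrates. Then:

Delivered capsids = N × t × s × f.

A cold count may measure little more than N × t. If the nanobody halves s, that count stays level, and the fit wrongly charges the loss to f.

A warm count approximates N × t × s. Obtain it by applying pretreated virus for 20 minutes, continuing for 100 minutes in medium with the same treatment, and counting both external and internalized particles. Its treated-to-control ratio is A.

With capsid and envelope labeled differently, the proportion of capsids lacking envelope estimates f. Its treated-to-control ratio is P.

Relative delivery is therefore about A × P. Multiply attachment by A and penetration by P, leaving any further infection loss unassigned.

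This derivation assumes negligible degradation, which earlier sampling can check. Direct evidence for the cold-warm gap is thin, and the ratios need measuring in each cell type.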